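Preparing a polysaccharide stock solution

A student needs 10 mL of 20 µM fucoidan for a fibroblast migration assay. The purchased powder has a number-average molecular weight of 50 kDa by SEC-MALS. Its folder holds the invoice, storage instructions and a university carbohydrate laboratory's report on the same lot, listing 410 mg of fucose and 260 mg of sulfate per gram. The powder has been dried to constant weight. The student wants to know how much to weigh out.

A molecular weight describes size without establishing identity. Powders sold as fucoidan can lack it entirely yet show plausible sizes and carbohydrate infrared bands, so an uncharacterized lot needs its fucose and sulfate confirmed before use. Here an independent laboratory has already found both in abundance in this very lot, and no repeat testing is needed.

The ordinary calculation applies. Mass equals concentration times volume times molar mass, giving 0.000020 mol/L × 0.010 L × 50,000 g/mol = 0.010 g. The student dissolves 10 mg and makes the volume up to 10 mL.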